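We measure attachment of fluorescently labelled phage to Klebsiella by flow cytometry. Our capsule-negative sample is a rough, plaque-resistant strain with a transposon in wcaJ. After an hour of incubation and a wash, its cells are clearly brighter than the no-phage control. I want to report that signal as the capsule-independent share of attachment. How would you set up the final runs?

First establish what that strain has on its surface, because the cytometer counts phage on leftover polysaccharide just like phage on another receptor. Disrupting wcaJ can leave very large polymer and substantial binding by an hour, whereas an equally rough mutant may hardly bind.

1. Include the parent and at least one mutant in a different capsule gene.
2. Match cell densities and phage doses, and read background-subtracted median fluorescence at 10 and 60 minutes. Finish with the parent before lysis begins.
3. Cross-check by titring supernatants, taking percent adsorbed as 100 × (1 − free titre / cell-free titre at that time).
4. Purify polysaccharide from about 10⁹ CFU of each strain by hot phenol and water extraction, removing protein, nucleic acid and lipopolysaccharide. Look for slowly migrating material on 12% SDS-PAGE stained with alcian blue.

If only the polymer-bearing mutants brighten over time, do not label the signal capsule-independent. Brightening without detectable polymer makes that label more defensible. The evidence is sparse and differs among labs, so see whether pretreatment with a capsule-specific depolymerase lowers your signal.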